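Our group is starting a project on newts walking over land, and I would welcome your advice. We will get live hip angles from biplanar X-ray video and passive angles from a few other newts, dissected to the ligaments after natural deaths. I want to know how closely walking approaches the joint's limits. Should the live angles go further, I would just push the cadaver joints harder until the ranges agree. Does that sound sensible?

Check alignment before you push harder. Fire salamander walking, in one animal at least, reads about 20° further into hip extension than pooled cadaver hips from other individuals. Cautious torque is only one candidate explanation. An offset in pelvic registration or X-ray alignment is another, and extra force could conceal it. Your newts may show no such gap, so look before adjusting anything.

Pool several hips, checking for leftover muscle and thinly sampled poses. Compare each endpoint as well as total excursion, and view the three rotations together.

If a walking pose lies around 20° outside, mark it unconfirmed. Ask a colleague to redo the pelvic registration and any X-ray alignment from your existing scans, without seeing your solution, for that pose and the nearest passive one. If the difference vanishes or is within repeat error, neither measurement is discredited. Otherwise, try comparing it with full strides from other live newts.

Keep your planned torque, and discard strides only for overlapping bones, a separated joint or a far bigger gap.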